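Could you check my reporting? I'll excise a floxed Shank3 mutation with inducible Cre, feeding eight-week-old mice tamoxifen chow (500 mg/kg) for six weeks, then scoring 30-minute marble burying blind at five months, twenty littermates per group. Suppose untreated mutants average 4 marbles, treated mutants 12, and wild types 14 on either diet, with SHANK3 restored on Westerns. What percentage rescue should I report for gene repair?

Let's put the deficit on the board first. Wild types bury 14 marbles and untreated mutants bury 4, so we have a gap of 10. Treatment recovers 8 of those. Before we credit that to gene repair, we should ask what else differs between the groups.

Tamoxifen is the obvious candidate, since it acts on estrogen receptors and the chow can reduce feeding and weight. However, dosing ends at 14 weeks and we test roughly seven weeks later, leaving ample time for clearance and weight recovery. Wild types also score 14 on either diet. To explain the result, tamoxifen would need a lasting effect of about eight marbles in mutants with none in wild types. A ceiling in wild types could hide some effect, and tamoxifen-fed mutants lacking Cre would test that directly, but restored SHANK3 is much the likelier explanation.

Then we have the Cre transgene, which could affect behaviour through its insertion site or through recombination without tamoxifen. That would matter if we compared Cre-positive treated mice with Cre-negative untreated mice. As described, though, we are comparing diets within the inducible mutant line, so Cre is present on both sides. The untreated mutants also retain a large deficit, so leakiness has clearly not erased the phenotype. We should state the Cre status of each group in the methods.

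We can therefore report 80% rescue of the marble-burying deficit, calculated as (12 − 4)/(14 − 4), alongside the group means and a confidence interval. Dividing 12 by 14 would give 86%, but that counts the four marbles the mutants already buried. We should keep the claim specific to this assay, which reflects general digging and activity, and describe it as 80% rescue following adult restoration of SHANK3.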